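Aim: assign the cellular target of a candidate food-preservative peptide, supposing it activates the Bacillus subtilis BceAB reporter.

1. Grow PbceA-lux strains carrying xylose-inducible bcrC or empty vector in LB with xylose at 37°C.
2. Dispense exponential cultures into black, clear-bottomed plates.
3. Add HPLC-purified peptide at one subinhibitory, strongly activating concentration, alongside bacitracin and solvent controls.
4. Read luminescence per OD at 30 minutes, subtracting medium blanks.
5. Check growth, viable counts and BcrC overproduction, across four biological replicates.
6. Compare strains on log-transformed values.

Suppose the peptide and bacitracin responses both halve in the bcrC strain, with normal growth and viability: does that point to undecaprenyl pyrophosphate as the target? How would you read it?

Extra BcrC should shrink the pool of undecaprenyl pyrophosphate (UPP), leaving fewer bacitracin-UPP complexes for BceAB to detect. A peptide sharing that target should also lose signal, so the result fits. What I need to know is whether a peptide with another target would behave any differently.

Xylose could alter metabolism, but both strains receive it. Solvent effects are controlled, and residual trifluoroacetate from HPLC would not readily explain the matching bacitracin result. Plastic may adsorb peptide, but should do so equally for both strains. Normal growth and viable counts make killing an unlikely explanation.

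The overproduced BcrC is harder for me to dismiss. It is a membrane protein, so an excess could disturb the assembly or signalling of BceAB and BceS. It could also affect the reduced flavin, ATP or fatty aldehyde supply that luciferase depends on. Either effect could halve light output without slowing growth, and neither an empty vector nor a medium blank would reveal it. Labs report mixed results on this kind of dampening, but I cannot rule it out here. Its phosphatase activity also feeds the cycle that makes lipid II, so UPP may not be the only potential target whose abundance changes.

Bacitracin cannot separate these explanations, because its response should fall under both UPP depletion and general dampening. I am missing an inducer whose response ought to survive if the effect is specific.

I would read the result as compatible with UPP binding, but I am confident that assigning the target now risks a false conclusion. My one addition would be a lipid II-binding BceAB inducer, such as mersacidin, tested in both strains at a nonsaturating dose giving comparable activation. If its response also halves, the assay does not distinguish targets. If it holds while the other two fall, UPP becomes the leading candidate, though direct binding would remain unproven.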